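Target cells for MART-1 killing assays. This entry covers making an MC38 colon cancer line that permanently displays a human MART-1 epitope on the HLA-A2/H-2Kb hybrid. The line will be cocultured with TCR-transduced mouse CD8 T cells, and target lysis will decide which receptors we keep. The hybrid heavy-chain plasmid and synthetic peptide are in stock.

1. Base the single-chain trimer on the design that works for NY-ESO-1. With that epitope on B16, customary hybrid trimers using mouse β2-microglobulin (β2m) plus Y84A or a disulfide trap get no response from T cells that readily kill pulsed targets.
2. Join the human β2m leader, epitope, a cysteine-free 15-residue glycine-serine linker, mature human β2m, a 20-residue glycine-serine linker and the membrane-anchored heavy chain.
3. Use HLA-A2 α1 and α2 with H-2Kb α3, which engages mouse CD8. Retain Y84 and add H74L (mature numbering). Copy all these features, because the essential ones have not been identified.
4. Stain for human β2m to confirm expression, and make an irrelevant-epitope twin to check specificity.
5. Test recognition, since the NY-ESO-1 outcome may not carry over to MART-1. Give the same T cells trimer targets and peptide-pulsed MC38 expressing the untethered hybrid, both pretreated with IFN-γ.
6. If only the pulsed cells are specifically killed, keep the receptor and troubleshoot the construct.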